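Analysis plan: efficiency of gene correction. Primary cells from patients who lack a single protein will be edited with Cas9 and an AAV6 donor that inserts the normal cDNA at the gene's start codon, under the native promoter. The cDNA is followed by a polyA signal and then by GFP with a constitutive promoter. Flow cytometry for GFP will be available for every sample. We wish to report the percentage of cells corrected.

The primary endpoint will be the percentage of cells staining for the restored protein. GFP driven by its own promoter shows only that the donor is present. That promoter may also suppress the native one despite the intervening polyA, leaving many green cells and essentially no protein.

1. We will pilot a second donor alongside the first. It will carry the cDNA without its stop codon, then P2A, GFP, WPRE and polyA, with no internal promoter, so that both proteins come from one transcript.
2. We will stain edited, unedited, donor-only and healthy cells, and compare intensity with the healthy level.
3. For each donor, we will divide the background-corrected protein-positive fraction by the GFP-positive fraction. GFP will stand in for correction only if this ratio is near one.
4. A low ratio will prompt junction PCR with one primer outside the homology arm. Frequent correct integration without protein will rule out that design.

Evidence for this failure is limited and its mechanism is unproven. Separate cassettes work at some loci, so the pilot will decide.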